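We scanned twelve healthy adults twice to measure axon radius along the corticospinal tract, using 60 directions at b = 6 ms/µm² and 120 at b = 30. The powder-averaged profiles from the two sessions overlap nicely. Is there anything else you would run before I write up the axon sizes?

Yes, test the model, because bias also reproduces. Average each shell's normalized zeroth- and second-order harmonic magnitudes, SM and SV, over coherent segments until SNR reaches about 100.

Both y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3) should give the same r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) if one axonal compartment supplies the signal. Use κ = 7γ²G²δ/(48D₀), with your gradient strength G, pulse length δ and D₀ ≈ 2.5 µm²/ms.

If paired differences persist across D∥ = 2.0–2.6 µm²/ms, publish both as effective radii. Although SV cancels somas, glial branches can raise both, typically SM further.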